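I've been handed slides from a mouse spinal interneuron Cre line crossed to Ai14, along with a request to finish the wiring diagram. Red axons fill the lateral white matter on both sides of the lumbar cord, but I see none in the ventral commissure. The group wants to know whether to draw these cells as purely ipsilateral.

I can't draw that yet. Those bright columns only tell me that bundled axons are visible. Ai14 could miss thin crossing fibers entirely, and with both sides red, their endings would look local. I'll inject a strong Cre-dependent GFP virus into one side, including some large injections, and wait three to four weeks. After confirming that green somata are red too and stay on that side, I'll search serial sections of the opposite gray matter as well as the commissure. Until then, I'll mark crossing as undetected but still possible.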